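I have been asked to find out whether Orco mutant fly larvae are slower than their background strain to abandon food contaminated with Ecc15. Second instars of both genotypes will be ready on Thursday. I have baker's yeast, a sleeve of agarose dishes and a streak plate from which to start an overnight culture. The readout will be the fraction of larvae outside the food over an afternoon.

First I need different dishes, because the plate is part of the stimulus. Overnight Ecc15 is in stationary phase and apparently must resume metabolism to become repellent. Yeast paste alone is insufficient, so on agarose both genotypes would probably stay put and look alike.

I will pour LB agar, spot the contaminated yeast on it, and wait 30 minutes at room temperature before adding larvae. Most of the background strain should leave within 2.5 hours, while staying on clean yeast on LB. Only then can I interpret a mutant that stays.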